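A kinase-dead mutant is meant to show what happens when a protein is present but cannot catalyse anything. I've been reading that the customary mutation can leave an atypical kinase roughly half active, perhaps thanks to an unusually stiff core. Effects that need the enzyme could then seem independent of it.

Then there is a plasmid for vitamin B12 uptake that helps E. coli make a B12-dependent enzyme even without the polymerase its promoter calls for. Low-level transcription across many copies may be responsible. The mechanisms differ, but both things are off on paper and working in practice.

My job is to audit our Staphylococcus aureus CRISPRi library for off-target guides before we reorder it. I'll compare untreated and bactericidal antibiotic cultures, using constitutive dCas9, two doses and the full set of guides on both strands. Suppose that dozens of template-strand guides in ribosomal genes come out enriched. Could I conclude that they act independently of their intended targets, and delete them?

That inference needs their intended activity to be zero, and I would be taking this on trust. A handicapped component can still drive a responsive system. Strand choice is my equivalent of the mutation or the missing polymerase, and ribosomal genes are sensitive enough to register the repression that survives it. Mildly reduced translation protects S. aureus from these drugs, so enrichment is just what correct targeting predicts. Unrelated off-target effects would hardly gather in one functional class.

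I would be deleting my only usable alleles of those genes, since their strong guides drop out before treatment. I'll keep the template-strand guides and score them separately as partial loss-of-function alleles, against non-targeting controls. Real knockdown should also carry a modest cost in log2(untreated/initial). For a few genes, preferably last in their operons, I'll titrate inducible knockdowns to 50–90% of control fitness and count survivors on plates.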